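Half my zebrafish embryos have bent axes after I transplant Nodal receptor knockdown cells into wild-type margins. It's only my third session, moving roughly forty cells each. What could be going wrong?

By your third session, the likeliest cause is transplant damage. Nicking the yolk, sucking out host cells or injecting extra medium can all disturb gastrulation and bend the axis. Use a smooth, beveled needle about 40 to 50 microns across, enter at a shallow angle, and move cells slowly with minimal fluid. Try 15 to 20 cells at sphere to dome stage while you practice.

Next I would suspect handling, because dechorionated embryos are fragile. Keep them on agarose in one-third Ringer's or Danieau's with antibiotics at 28.5°C, never let them touch the air surface, and avoid moving them during epiboly.

The knockdown itself could also contribute. Cells that cannot respond to Nodal contribute poorly to mesendoderm, so a dorsal graft might disturb the notochord. Sick donors are another possibility, so lower the dose if they show widespread cell death.

To separate these, run three groups from one clutch: dechorionated hosts without transplants, hosts given control donor cells, and hosts given knockdown cells. Aim for about twenty each, alternating the two donor types. Bending in all three points to handling or the clutch, in both transplant groups to technique, and only with knockdown cells to the knockdown, which you should confirm with an independent reagent or mutant donors.

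Label donors with fluorescent dextran and record graft position at shield stage, so you can see whether bends follow dorsal grafts.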